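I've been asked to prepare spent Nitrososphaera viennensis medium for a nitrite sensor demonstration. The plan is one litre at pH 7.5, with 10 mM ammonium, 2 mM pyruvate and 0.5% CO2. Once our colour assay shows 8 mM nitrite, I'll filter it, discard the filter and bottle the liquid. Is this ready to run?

That is a lot of fuel with little support, and a missing ingredient can quietly cap a biological response. Retinal cells in buffer without fuel, for instance, lose their nitric oxide response to red light.

The candidate here is pyruvate, which gets used up scavenging peroxide. Below one mole per two of ammonium, cell numbers can plateau while nitrite climbs, so nitrite overstates biomass.

That may well happen in my culture, but it only misleads someone who wants cells. Mine go in the bin. I want nitrite, I'm measuring it directly, and oxidation in this recipe continues beyond 8 mM. I'll run it as written and filter when the assay reaches the target.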